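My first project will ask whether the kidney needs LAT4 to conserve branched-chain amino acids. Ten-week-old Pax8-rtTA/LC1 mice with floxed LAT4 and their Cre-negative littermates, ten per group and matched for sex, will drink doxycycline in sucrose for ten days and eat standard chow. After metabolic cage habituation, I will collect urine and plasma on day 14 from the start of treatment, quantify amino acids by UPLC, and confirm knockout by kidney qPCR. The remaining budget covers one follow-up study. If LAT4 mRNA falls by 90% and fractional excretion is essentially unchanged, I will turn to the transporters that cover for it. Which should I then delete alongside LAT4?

Choosing a second transporter presupposes that the kidney has been shown to reabsorb branched-chain amino acids without LAT4. Several alternative explanations for a negative result are already covered. Both groups receive doxycycline and sucrose, habituation limits collection stress, and fractional excretion accounts for changes in plasma concentration and filtration. Pax8-rtTA/LC1 acts broadly along the tubule, and a 90% fall in whole-kidney mRNA argues against a large unrecombined population. Since reabsorption is normally nearly complete, even a small loss should multiply excretion enough to be seen with ten mice per group.

The unresolved step is from message to protein. Day 14 is only four days after doxycycline ends, and at most two weeks after any cell recombined. Deletion stops new transcripts from being made but leaves existing transporter in the basolateral membrane. Adult tubular cells divide rarely, so its removal depends on degradation, at a rate this experiment does not establish. For illustration, a one-week half-life would leave at least a quarter of the protein. On standard chow, with reserve capacity along the proximal tubule, that might sustain normal reabsorption. LAT4 may turn over much faster, but qPCR would look the same in either case.

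Unchanged excretion could therefore reflect either compensation or residual LAT4. LAT2, the basolateral exchanger that also carries branched-chain amino acids, would be a reasonable candidate under the first explanation. Under the second, a double knockout would spend the only follow-up on redundancy that may not exist.

That risk is too substantial to justify a second deletion yet. The day 14 kidneys should first be immunostained for LAT4 alongside the Cre-negative controls. If protein persists, the follow-up should repeat the single knockout with several weeks between induction and sampling. Only if it has gone from the tubules while excretion remains normal is LAT2 worth deleting alongside it.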